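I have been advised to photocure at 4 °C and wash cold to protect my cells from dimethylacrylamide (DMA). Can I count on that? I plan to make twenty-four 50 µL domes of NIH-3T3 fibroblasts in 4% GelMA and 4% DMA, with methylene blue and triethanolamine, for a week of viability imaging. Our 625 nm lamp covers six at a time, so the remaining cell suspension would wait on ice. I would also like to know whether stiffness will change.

Yes, you can count on the cold cure. For these cells in your ink, it gives about twice the day-two viability of a room-temperature cure. The cold wash is a cheap precaution, but neither its separate benefit nor the amount of DMA it removes is established.

Cold does not make DMA harmless, however, and your last six domes would wait half an hour. Even on ice, that long in 4% DMA nearly halves survival when a room-temperature cure follows. Arrange the work like this.

1. Lower DMA to 2% if your application allows it, leaving GelMA at 4%. Less monomer means less killing.

2. Make a dome without cells at 4 °C and check that it is intact after an hour at 37 °C. Cold both slows curing and sets GelMA physically. If the dome melts, extend the illumination before committing cells.

3. Put the moulds and wash medium in the cold ahead of time, and divide the cell-free ink into four portions.

4. Add cells to each portion only when the lamp is free. Dispense six domes and cure them straight away at 4 °C for about ten minutes.

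5. Transfer each dome to 3 mL of medium at 4 °C for ten minutes, because most of the DMA will not yet have reacted. Then move it to fresh medium and into the incubator.

6. Give all four rounds the same chilling time, and measure stiffness in cold-cured domes and room-temperature controls. Your original recipe reaches a similar final stiffness at either temperature. That does not hold for every formulation, since prior chilling stiffens 7–15% GelMA with other initiators, so measure the recipe you actually use.

7. Count live cells on days one and seven, because a same-day stain misses delayed death.

With 2% DMA, expect roughly two-thirds alive on day one and recovery within the week. Go ahead with the cold cure, in four freshly mixed rounds.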